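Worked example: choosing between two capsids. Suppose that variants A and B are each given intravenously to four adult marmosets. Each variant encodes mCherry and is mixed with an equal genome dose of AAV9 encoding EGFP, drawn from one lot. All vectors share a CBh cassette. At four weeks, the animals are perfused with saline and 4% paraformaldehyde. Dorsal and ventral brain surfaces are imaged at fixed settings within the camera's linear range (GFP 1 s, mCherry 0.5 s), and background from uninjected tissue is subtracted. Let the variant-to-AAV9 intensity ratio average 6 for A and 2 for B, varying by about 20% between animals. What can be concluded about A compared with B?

Each ratio reflects both how well the variant delivers its gene relative to AAV9 and how much signal mCherry gives relative to EGFP. The proteins differ in brightness, the exposures differ twofold, and red and green light travel differently through fixed tissue. Could that create the gap between A and B?

To do so, the colour bias would have to differ between groups. Here, both variants carry mCherry in the same cassette, both are measured against one lot of AAV9-EGFP, and fixation and imaging are identical. With background subtracted and the camera responding linearly, the bias is essentially one shared multiplier, k. The corrected ratios are 6/k and 2/k, so k cancels when we divide one by the other. We would need its value to claim that A is six times better than AAV9, but we do not need it to compare A with B: 6/2 = 3.

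The difference is also well beyond the scatter. Taking 20% as the standard deviation, four animals give a standard error of about 10% for each mean and about 14% for their quotient. A rough 95% interval is therefore twofold to fourfold.

Variant A gives about three times as much reporter expression as B at the imaged brain surfaces at four weeks, and is the better capsid by this measure.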